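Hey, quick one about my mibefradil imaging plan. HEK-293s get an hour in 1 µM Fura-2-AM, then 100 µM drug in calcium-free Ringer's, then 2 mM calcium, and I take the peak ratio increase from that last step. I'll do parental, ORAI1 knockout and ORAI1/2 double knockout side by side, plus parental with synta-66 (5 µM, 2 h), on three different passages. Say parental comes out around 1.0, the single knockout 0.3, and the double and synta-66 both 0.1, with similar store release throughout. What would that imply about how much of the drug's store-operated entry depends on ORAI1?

Similar store release is the first thing I'd look for, because it means the smaller responses on calcium add-back aren't explained by the drug releasing less calcium in the knockouts. The difference lies at the entry step.

The double knockout and synta-66 both leave 0.1, so I'd treat that as the floor, probably mostly the background entry you get on restoring calcium. That leaves 0.9 as the store-operated response in parental cells and 0.2 in the ORAI1 knockout. Losing ORAI1 therefore removes 0.7 out of 0.9, or about 78%. The further drop from 0.3 to 0.1 points to ORAI2 supporting what remains.

Could the knockouts respond poorly because of some clonal quirk? They would have to keep normal store release while losing entry for an unrelated reason, and the double knockout would have to land by chance at the same level as a two-hour channel block in parental cells. With the genetics and pharmacology agreeing, that is unlikely enough that I'd take the result at face value, assuming it holds across your three passages.

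I would quote the percentage as approximate, since the peak Fura-2 ratio isn't strictly linear with calcium and reflects clearance as well as influx. ORAI subunits can also form mixed channels, so the number describes how much of the response needs ORAI1, without assigning each subunit a fixed share of the current. Neither point would overturn an effect this large.

So most of the mibefradil-evoked store-operated entry would depend on ORAI1: about 70% of the total add-back signal, or roughly three quarters to four fifths of the synta-66-sensitive part, with ORAI2 accounting for the smaller remainder.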